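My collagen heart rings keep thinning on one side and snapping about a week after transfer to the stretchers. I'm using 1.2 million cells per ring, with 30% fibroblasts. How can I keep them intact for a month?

Most likely the fibroblasts are overcompacting the collagen. Any thin region then carries more stress and narrows until it breaks. I'd drop to 10 to 15% fibroblasts, keeping the total cell number and counting any non-myocytes already in your cardiomyocyte preparation. If you use serum or TGF beta, reduce it once the rings have formed.

The next suspect is too much stretch too early. Transfer at around five to seven days, just taking up the slack, then add 2 to 3% every few days up to about 10%. Flexible silicone holders are more forgiving than rigid ones because the tissue can shorten.

Photograph the rings before transfer and daily afterwards. Progressive narrowing between the supports suggests compaction or overload. Thinning at a hook suggests rubbing, so sleeve it with silicone tubing. A ring that is already lopsided has a casting fault, so mix thoroughly on ice, avoid bubbles and let it gel level for an hour at 37°C before adding medium.

Next time, compare 15% and 30% fibroblasts at your current and minimal stretch, with four rings each. You should know within two weeks of transfer. If they all thin, try fibrin with about 33 µg/mL aprotinin in the medium, which routinely lasts a month.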